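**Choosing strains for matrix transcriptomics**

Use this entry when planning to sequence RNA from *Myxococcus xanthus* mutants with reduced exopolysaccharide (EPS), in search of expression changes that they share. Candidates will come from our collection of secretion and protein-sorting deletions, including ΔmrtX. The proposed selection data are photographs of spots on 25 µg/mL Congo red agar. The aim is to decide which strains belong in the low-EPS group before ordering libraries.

The presence of ΔmrtX on this list matters. Congo red at 20–30 µg/mL inhibits it more than its parent, though other stains detect no EPS defect. Selecting by photograph could put a dye-sensitive strain in the low-EPS group and distort the expression comparison. Sensitivity in the other candidates has to be checked.

1. **Prepare alternative stains.** Use 0.5% CTT with 0.5% agar, containing calcofluor white (50 µg/mL), trypan blue (20 µg/mL) or no dye. This frees the grouping from dependence on Congo red.
2. **Include the parent and ΔpilA.** They define normal and negative staining. Spot 20 µL of every strain at 3 × 10^8 cells/mL, and incubate for five days at 33°C.
3. **Require comparable growth with and without dye.** This is the essential safeguard, as the alternatives have no proven advantage in tolerance. Where growth lags, start by trying a lower dose, which may weaken contrast.
4. **Score against both controls.** Read trypan blue by eye and calcofluor under ultraviolet light. Use categories, because the stains are qualitative.
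5. **Test survival before admitting Congo red scores.** Spot 10 µL of tenfold dilutions from replicate parent and candidate cultures on CTT with 1.5% agar, with and without 25 µg/mL dye. After five days at 33°C, divide counts on dye by dye-free counts and compare colony sizes. Accept scores only if neither strain is inhibited beyond replicate scatter and both grow normally on staining plates.

Why is ΔmrtX sensitive? Its outer membrane is probably leaky, given its hypersensitivity to vancomycin, rifampin and EDTA, though not to SDS. Extra dye entry is unproven, however, and unprocessed surface proteins might instead stress the envelope and lower tolerance. The survival test cannot separate these explanations, and the procedure is the same under both.

Assign a strain to the low-EPS group when it grows comparably, stains weakly and regains staining on complementation.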